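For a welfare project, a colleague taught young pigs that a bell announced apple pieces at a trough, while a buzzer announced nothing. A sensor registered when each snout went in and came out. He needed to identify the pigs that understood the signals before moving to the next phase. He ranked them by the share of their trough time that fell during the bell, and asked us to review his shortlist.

Score every pig three ways before excluding any: trough time, visit count and promptness (signal duration minus first-visit latency, zero if absent). Pigs that learned to hurry over or keep checking can fail a time ratio, and their styles may change.

Present all three, plus an individual summary. Pool one pig's trials across signals and days, z-score each variable, and extract its own first principal component, with approach positive. Compare bell and buzzer scores. This borrows from limited rat evidence, so examine each pig's raw curves before trusting it.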